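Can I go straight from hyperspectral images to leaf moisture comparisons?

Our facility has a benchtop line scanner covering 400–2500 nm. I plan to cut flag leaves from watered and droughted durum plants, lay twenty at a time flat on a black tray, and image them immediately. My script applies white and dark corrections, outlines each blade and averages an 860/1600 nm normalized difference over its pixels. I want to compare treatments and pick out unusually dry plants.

First control which way up the blades lie. A camera sees only the exposed face, just as a leaf clip does, and averaging thousands of pixels cannot cancel a shift they all share.

A durum blade lying underside up tends to be brighter at 860 nm and dimmer at 1600 nm. Your script will call it wetter, and your "unusually dry" plants might simply be those lying top side up. Bulk water obviously doesn't change on flipping. In fact, the top looks wetter in the strong 1400 and 1900 nm water bands, which suggests that structure or dry matter drives the 1600 nm contrast.

Here is how I would run it:

1. Mark the top of each blade near its base as you cut it. Image the tray with all tops showing, then turn every leaf in place and image again. Include both treatments, work quickly, and alternate the starting side between trays so that drying doesn't imitate a side effect.
2. Extract two spectra per leaf and view the average underside-minus-top curve. Its sign at your bands predicts the error in (R860 − R1600)/(R860 + R1600), with R being calibrated reflectance.
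3. Model that index with side, treatment and their interaction, plus a random leaf effect. Drought can alter the gap, so avoid subtracting a universal constant.
4. Compare plants within one side. Also try estimating equivalent water thickness by fitting PROSPECT, a leaf optics model, and prefer it if it responds to drought but not to flipping. Switching to 970 nm is unlikely to help.
5. Use tops if you will relate the images to canopy data, and consider undersides if yield is the eventual target.
6. Weigh some blades at cutting and after oven drying. Check the estimates against (fresh mass − dry mass)/imaged area.

The evidence here is thin and comes from contact measurements, so confirm the directions and the model fit under your scanner's lighting.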